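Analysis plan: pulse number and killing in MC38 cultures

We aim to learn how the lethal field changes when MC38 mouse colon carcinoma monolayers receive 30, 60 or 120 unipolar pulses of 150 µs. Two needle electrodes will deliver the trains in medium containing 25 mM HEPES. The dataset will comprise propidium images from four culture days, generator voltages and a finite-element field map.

Two choices take priority: cathode width and staining time. In carcinoma monolayers, lethal trains at this pulse length cause intense bubbling on a thin cathode. The field map ignores that gas, which plausibly disturbs the field, although this has not been established. Stained lesions are also at their maximum after 2–4 hours. Any later contraction moves the boundary into stronger field and increases the calculated threshold.

Electrodes will be hollow stainless steel, with a 1.2-mm cathode set 2.2 mm, center to center, from a 0.5-mm anode. We will solve this arrangement at 1 V. For each pulse count, separate wells will receive one of two voltages chosen to leave the boundary 0.3–1 mm from the anode. Propidium will be added at 75 µM after three hours.

We will locate the boundary from the anode center, at 90 degrees to the interelectrode line. The solved field at that location, multiplied by the well's voltage, gives its threshold. The voltage rule and measuring direction are practical conventions with no proven superiority. Thresholds will be averaged by culture day before pulse counts are compared.

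Reports from different laboratories conflict, and behavior in one line need not carry over to another, so a pilot will come first. We will observe thin and wide cathodes during the train carrying the most charge. Separate replicate wells, including unpulsed controls, will be stained at three and 24 hours, and each geometry will be analyzed with its own map. If the wide cathode bubbles, we will try a larger one or reduce the charge.

Contraction exceeding the variation between wells will not tell us whether survivors replaced detached cells or stained cells resealed. Resealing would make early thresholds too low, so contraction will trigger an independent test of death. If lesions enlarge overnight, we will adopt the later time. In all other cases, the three-hour, wide-cathode threshold will be the primary outcome.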